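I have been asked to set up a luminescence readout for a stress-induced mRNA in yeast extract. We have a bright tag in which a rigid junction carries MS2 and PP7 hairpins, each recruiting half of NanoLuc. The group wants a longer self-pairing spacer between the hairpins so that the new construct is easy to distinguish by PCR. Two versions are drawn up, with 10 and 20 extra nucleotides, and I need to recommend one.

What I need first is the number of base pairs each insert adds, because that sets which way the hairpins face. I will fold both complete tags and count. If each insert supplies both strands, I get 5 and 10 pairs.

At roughly 33 degrees and 0.28 nm per pair, the shorter insert adds 165 degrees and 1.4 nm. That turns the luciferase halves away from each other, so I expect little more than background, even with flexible protein linkers. The longer adds 330 degrees and 2.8 nm, which brings them back into line and should merely dim the signal. Had I multiplied nucleotides by 33, I would have mistaken the shorter insert for nearly a full turn.

I will recommend 20, provisionally, since this picture comes from one scaffold family. To check it, I will test additions from 0 to 22 nucleotides at matched RNA amounts, dividing each reading by that of reporter without RNA. A dip followed by recovery would support orientation as the cause, whereas distance alone would give a steady decline.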